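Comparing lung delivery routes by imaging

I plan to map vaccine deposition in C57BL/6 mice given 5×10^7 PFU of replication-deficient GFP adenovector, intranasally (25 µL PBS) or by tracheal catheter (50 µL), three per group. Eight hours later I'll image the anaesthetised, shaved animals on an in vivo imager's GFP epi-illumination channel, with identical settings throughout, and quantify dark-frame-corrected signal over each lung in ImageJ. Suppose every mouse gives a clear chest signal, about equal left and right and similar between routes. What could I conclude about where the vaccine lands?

The first question is whether the detected light could have come from the lungs. GFP requires blue excitation and emits green light, both of which are strongly scattered by tissue and absorbed by haemoglobin. The light must cross skin, muscle and ribs in each direction, so lung fluorescence is heavily attenuated. At eight hours, expression from a replication-deficient adenovector is also still well below its peak.

Meanwhile, epi-illumination excites the skin most strongly, and collagen, flavins and residual hair all fluoresce in this channel. This autofluorescence is likely to exceed any lung GFP signal by a wide margin. Shaving does not remove it, and dark-frame correction subtracts only camera offset and dark current. Identical settings simply reproduce the same background in every animal. A mouse given no vector would therefore be expected to show a clear, roughly symmetrical chest signal too, and the design includes no such mouse.

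Spontaneous light emission from tissue or substrate is not a meaningful concern. No luciferin is given, and the tissue's own luminescence is negligible beside the fluorescence produced under illumination.

Nothing about deposition could be concluded from these images. The likeliest source is chest-wall autofluorescence, so the result would establish neither bilateral delivery nor equivalence between routes. The routes could differ substantially, with more of the intranasal dose retained in the nose or swallowed, and still look identical. Imaging PBS-treated mice at the same settings would check this and would probably reproduce the signal. Deposition would be better mapped by imaging excised lungs and trachea against PBS controls, preferably at about 24 hours, with GFP immunostaining or vector-genome qPCR by lobe. If live imaging is essential, a luciferase vector or a near-infrared label would be more suitable.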